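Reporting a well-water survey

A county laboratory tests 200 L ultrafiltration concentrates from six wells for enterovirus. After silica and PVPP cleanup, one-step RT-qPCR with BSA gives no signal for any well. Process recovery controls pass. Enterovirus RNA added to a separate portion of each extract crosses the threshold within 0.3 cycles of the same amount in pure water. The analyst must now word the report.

Report enterovirus as not detected, and state the detection limit. A negative is doubtful when humic residues delay the reaction, which BSA alone may hardly correct. That situation calls for adding T4 gene 32 protein at 25 ng/µL. Here, however, the target's own RNA amplifies as promptly in every extract as in water, so there is no meaningful inhibition to relieve and no reason to rerun.

Keep spiking future samples. Should delays appear, try the protein side by side with the present mix, since experience with it is mixed.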